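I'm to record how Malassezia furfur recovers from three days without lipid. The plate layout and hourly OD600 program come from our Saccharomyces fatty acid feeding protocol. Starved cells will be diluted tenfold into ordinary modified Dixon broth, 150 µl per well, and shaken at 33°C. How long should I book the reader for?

I'm borrowing from another organism's protocol, so what exactly comes with it? A way of delivering an insoluble nutrient can suit one species and fail another, and then a longer booking just buys a longer flat line. That happens with Brij-58, which carries fatty acids for Saccharomyces mutants but gives no growth of starved M. furfur, whereas Tergitol NP-40 works.

For that to affect me, though, the borrowed carrier would have to be in the wells. I'm taking only a layout and a program. The lipids come in Dixon broth, this organism's usual medium.

Growth should therefore resume in about a day. I'll book 72 hours to cover the lag and the rise, include the usual cell-free blanks, and use the broth as it is.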